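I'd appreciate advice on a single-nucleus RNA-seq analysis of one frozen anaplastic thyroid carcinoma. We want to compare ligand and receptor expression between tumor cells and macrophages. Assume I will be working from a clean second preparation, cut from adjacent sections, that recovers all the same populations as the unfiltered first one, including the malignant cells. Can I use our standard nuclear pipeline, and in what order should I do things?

Yes, use the standard pipeline, including its 5% mitochondrial cutoff.

That cutoff causes trouble in this cancer when a large high-mitochondrial cluster holds most of a preparation and the probable tumor nuclei are scarce outside it. Filtering then takes away a population you need. What settles your case is that the clean repeat contains the same populations as the unfiltered original. The malignant cells are represented by clean nuclei, so strict filtering costs you no cell type.

Correct ambient RNA first, which is particularly useful when you need to know which cell makes a ligand. Remove doublets, since a tumor nucleus paired with a macrophage nucleus would confuse the same question. Apply your normal count, gene and mitochondrial thresholds, then normalize and cluster.

Annotate with several markers per population, and use inferred copy number to help distinguish anaplastic cells from fibroblasts. State in your methods which preparation you used, and go ahead with the ligand and receptor analysis on the strictly filtered nuclei.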